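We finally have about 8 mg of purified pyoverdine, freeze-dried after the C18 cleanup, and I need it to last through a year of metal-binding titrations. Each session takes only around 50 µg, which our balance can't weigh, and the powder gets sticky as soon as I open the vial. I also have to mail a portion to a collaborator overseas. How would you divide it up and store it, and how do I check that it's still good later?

Dissolve it all once, dispense it by volume and freeze-dry it again as single-use aliquots. Let the vial reach room temperature before opening, then add 4 mL of cold, metal-free water for roughly 2 mg/mL. Each 25 µL portion holds about 50 µg, giving up to 160 aliquots. Use metal-free polypropylene screw-cap tubes, since glass can contribute iron and aluminum, and keep a few larger portions in reserve.

Store the dried tubes in the dark with desiccant at −80 °C, or −20 °C if necessary, split among several sealed bags. If drying is awkward, frozen solution aliquots at −80 °C, thawed once, are a good alternative. Mail dried tubes at ambient temperature in a foil pouch with desiccant, after your collaborator checks the import paperwork.

Determine concentration by absorbance each session, because the sticky powder's weight includes water. For a baseline, record a spectrum now in acetate buffer at pH 5, where free pyoverdine peaks near 365 and 380 nm, along with an iron titration and an HPLC trace if possible.

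Repeat these every three months, and have your collaborator check on arrival. A shift toward 400 nm with a shoulder near 460 nm suggests iron contamination, while new HPLC peaks suggest breakdown. An unchanged spectrum and an endpoint within about 5 to 10% mean you can carry on.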